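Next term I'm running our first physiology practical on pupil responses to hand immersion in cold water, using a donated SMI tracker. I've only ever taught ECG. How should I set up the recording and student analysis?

I'd record a 60-second baseline, 60 to 90 seconds with the hand in stirred water at about 5 °C, and three minutes of recovery. Run a control at 32 to 35 °C first. Expect dilation of a few tenths of a millimetre, usually largest early on.

Light affects the pupil far more than cold does, so use steady, moderate lighting, a chin rest and a fixation cross on grey. Have a partner guide the hand and mark the events so the volunteer never looks down. Sampling at 60 Hz is plenty.

Get ethical approval and consent, seat volunteers and let them withdraw at any time. Exclude anyone with Raynaud's, cardiovascular disease, cold urticaria, sickle cell disease, pregnancy, hand wounds or a history of fainting or seizures. Keep water away from the electronics.

Give students text exports to plot against the timestamps. Have them check the analysed eye's trace for gaps lasting seconds, since SMI software can label these as blinks and still report a high tracking ratio (its data quality score). They should remove zeros and 150 ms either side of blinks, average into one-second bins and subtract the mean of the last 30 baseline seconds. A paired t-test can then compare cold with control across the class. Adding heart rate from your ECG makes a good comparison.

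Pilot everything now, including export, because SMI no longer trades and missing licences are hard to replace. Keep that recording as backup data, and ask volunteers to skip mascara.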